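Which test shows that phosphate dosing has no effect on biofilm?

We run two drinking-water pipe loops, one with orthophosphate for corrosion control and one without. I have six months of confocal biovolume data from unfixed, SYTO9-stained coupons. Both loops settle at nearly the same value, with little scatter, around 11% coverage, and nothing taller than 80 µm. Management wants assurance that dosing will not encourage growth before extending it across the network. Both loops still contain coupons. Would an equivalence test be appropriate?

An equivalence test will only help once you know that your biovolume responds to extra biomass. Even in biofilms this thin and patchy, large clusters can fluoresce only around the outside. Two loops could give matching volumes while one holds several times more cells. Low scatter cannot rule that out, because every replicate was stained the same way.

You can make the first check today. For both loops and all dates, look through the largest clusters in XZ and YZ. Bright arches over dark interiors are the warning, and top-down projections can conceal them.

Then compare images with cells on your remaining coupons, over several dates:

1. Tune the stain on the most developed growth, adding time or dye until the cores stop getting brighter. Run a sterile coupon for background.
2. Cut each sampled coupon in two and image one piece.
3. Give its partner about three minutes of sonication in filtered, dechlorinated water. Scrape and rinse it into the same liquid.
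4. Run flow cytometry with SYBR Green I alone for total cells, and with propidium iodide for intact cells. Measure ATP before and after 0.1 µm filtration, taking the difference as intracellular ATP.
5. Convert these using concentration × pooled volume ÷ sampled area. For images, use foreground voxels × voxel volume ÷ imaged area.
6. If you find shells, quote biovolume as a lower bound, together with a second value from filling the outlines slice by slice.

If clusters are hollow, run your test on counts and ATP, with an acceptable margin chosen beforehand. If they stain throughout and the measurements agree, biovolume is usable.

The dye-penetration explanation is an inference from images, and attenuation or true voids can look similar. Check that stronger staining and filling actually improve agreement with your counts. Also watch for incomplete dispersal, sonication damage, and extracellular DNA in the counts themselves. For now, tell management that the effect of dosing is unresolved.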